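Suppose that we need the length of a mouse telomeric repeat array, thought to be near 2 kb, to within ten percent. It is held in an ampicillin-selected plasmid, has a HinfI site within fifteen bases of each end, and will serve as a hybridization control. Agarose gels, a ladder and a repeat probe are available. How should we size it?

The obvious measurement is the length of a restriction fragment, which credits an entire piece of DNA to the repeats inside it. Any such total runs high to the extent that other material is included. On mouse chromosomes, HinfI leaves roughly 10 kb of subtelomere attached, so a short telomere can appear two or three times its true length.

That error requires a long stretch between cut and repeats. Here the flanks total thirty bases at most, under two percent of the expected length. Digest with HinfI, run a 1% gel beside the ladder, identify the band with the probe, and report its size as the array length.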